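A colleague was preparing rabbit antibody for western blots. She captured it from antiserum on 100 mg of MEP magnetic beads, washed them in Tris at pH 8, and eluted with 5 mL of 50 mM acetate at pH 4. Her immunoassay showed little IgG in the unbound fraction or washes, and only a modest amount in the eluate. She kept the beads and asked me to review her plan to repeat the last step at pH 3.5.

Going more acidic is the natural response, since MEP lets go of protein by charge repulsion, but it may achieve little with weak buffer and 20 mg/mL of beads. Under her conditions, four fifths or more of the captured antibody can stay put.

I advised her to hold the pH at 4 and raise total acetate tenfold. She should combine 0.08 M sodium acetate with 0.42 M acetic acid, adjust the pH, and mix the beads thoroughly in 5 mL for ten minutes. She can hope for around three quarters in one pass and nine tenths after two. The price is a dirtier product, so she should look for albumin on a gel.

Not every laboratory sees this benefit. Before adopting it, she should split freshly loaded beads among acetate strengths from 0.05 to 1 M, all at 20 mg/mL. Using her immunoassay, she can divide eluted IgG by bound IgG (feed less unbound and washes) and pick the lowest strength that meets her needs.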